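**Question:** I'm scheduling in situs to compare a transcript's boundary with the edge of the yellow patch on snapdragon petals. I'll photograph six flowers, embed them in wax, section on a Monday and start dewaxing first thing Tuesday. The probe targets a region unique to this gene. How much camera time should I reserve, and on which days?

**Best answer:** Cross-hybridization with related genes is the usual worry, but your choice of probe addresses that. I'd look instead at your reliance on an indirect reference, which presumes that processing erases the direct one. Signals often withstand more than we credit, because a remnant is enough to read. Spiders stored for years in strong ethanol can still give sequenceable RNA, probably because drying slows its breakdown.

Your timetable could wash away a readable yellow edge, leaving you to estimate its position from a curved petal.

Snapdragon's yellow and magenta pigments can persist through embedding, vanishing only with dewaxing and hybridization. So reserve two sessions, timing a trial section to size them and to confirm that colour survives your protocol. Give Tuesday to photographing every dried section in its wax, and dewax only after checking those images. Once the signal develops, photograph the same fields and align each pair on anatomical landmarks.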